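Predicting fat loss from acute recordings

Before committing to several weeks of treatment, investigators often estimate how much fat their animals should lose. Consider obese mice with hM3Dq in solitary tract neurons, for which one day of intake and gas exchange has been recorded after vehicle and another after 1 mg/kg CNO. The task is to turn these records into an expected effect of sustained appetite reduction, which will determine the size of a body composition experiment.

Any forecast inherits the physiological state in which its inputs were measured. At 1 mg/kg, that state may resemble torpor, with cooling, little eating and reduced metabolism. Extrapolating from it can overstate the appetite effect and leave the planned experiment too small. Treating a low respiratory exchange ratio as extra fat burned compounds the error, because the ratio describes only proportions.

Obtain suitable inputs first. Record responses to vehicle and to 0.03, 0.1, 0.3 and 1 mg/kg, including body temperature at baseline, 2 hours and 24 hours. Convert gas exchange in ml/h to expenditure in kcal/h using (3.941 × VO2 + 1.106 × VCO2)/1000, and check the hourly values before summing them. Retain the lowest effective dose at which neither expenditure nor temperature declines. Although 0.03 mg/kg is a reasonable candidate, it is not established across circuits.

At the retained dose, subtract daily expenditure from energy intake and compare the balance with vehicle. Use that deficit for planning, and that dose for treatment. The estimate remains rough, since acute responses may not persist.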